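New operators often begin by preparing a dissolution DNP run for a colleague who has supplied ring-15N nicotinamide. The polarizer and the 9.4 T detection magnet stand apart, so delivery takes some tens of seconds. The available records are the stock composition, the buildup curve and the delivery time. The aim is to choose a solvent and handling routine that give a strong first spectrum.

Transfer the sample in ordinary water at pH 12–13. Neutral buffer looks adequate from the high-field T1, but ring polarization disappears within seconds between the magnets.

1. Adjust a solution of 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH to pH 13. Do not settle for mild alkalinity, since relaxation continues to slow many units above the 3.35 pKa.
2. Use H2O, because heavy water offers no cure at neutral pH and tends to cost lifetime and polarization in base.
3. Let the stock meet base only at dissolution. Hydrolysis takes tens of minutes even in hot alkali, so little occurs during delivery.
4. Deliver promptly, without a shielding magnet or protective agent, as neither is needed. Measure the leftover liquid's pH to confirm the range.
5. Record while alkaline if you can. Otherwise, mix in pretitrated acid thoroughly at the last moment. Incomplete mixing gives two peaks, and a few seconds of shaking in the stray field can cost most of the signal.
6. Run a neutral control when commissioning the procedure, because other groups have had mixed success.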